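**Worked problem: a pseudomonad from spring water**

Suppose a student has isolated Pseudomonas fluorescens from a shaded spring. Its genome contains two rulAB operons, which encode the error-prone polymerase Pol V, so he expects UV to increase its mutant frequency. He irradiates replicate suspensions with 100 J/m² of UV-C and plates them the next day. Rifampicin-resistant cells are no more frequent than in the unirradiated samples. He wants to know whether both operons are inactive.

The experiment cannot tell him. Possessing Pol V does not guarantee UV tolerance, and a dead cell forms no mutant colony. In a sensitive strain, a response invisible at 100 J/m² can exceed tenfold under milder exposure.

The essential step is therefore to lower the dose. Independent mid-exponential cultures are each divided among 0, 2, 5, 10, 20 and 100 J/m² at constant medium, density and depth, alongside Pol V-positive and Pol V-negative controls. Survival is measured at once, since regrowth erases the signs of killing. After a night's growth in darkness, two quantities are calculated:

Mutant frequency = resistant cells ÷ viable cells

Induction = median irradiated frequency ÷ median unirradiated frequency

Each dose is compared with zero by a rank test, corrected for multiple comparisons, and reported with its survival. No best dose or safe survival threshold is established, so the series is extended downward if its lowest dose is the most effective or still very lethal.

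A negative becomes informative only when it persists at low doses with good survival. Assigning a positive to either operon requires genetic evidence, ideally deletion and complementation.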